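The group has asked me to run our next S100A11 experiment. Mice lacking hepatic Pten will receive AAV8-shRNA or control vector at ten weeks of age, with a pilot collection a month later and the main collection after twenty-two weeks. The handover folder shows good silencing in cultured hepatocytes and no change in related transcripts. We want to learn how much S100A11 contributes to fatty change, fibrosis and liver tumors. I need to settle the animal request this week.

The folder cannot tell me whether this treatment stays specific in an animal. Prolonged S100A11 knockdown can partly deplete liver S100A10 protein even when its mRNA holds steady and short cultures look clean. Because S100A10 loss lessens fibrosis and encourages tumors in fatty liver, I could overcredit S100A11 for scarring and overlook its role in tumor formation. The coupling has little evidence behind it and masking is still a hypothesis, so I need to look for myself.

1. Above all, I will blot both proteins in the pilot livers with paralog-specific antibodies and run RT-qPCR on the same tissue. I will request eight mice per arm for this.
2. For each readout, relative level equals the normalized signal divided by the mean normalized control signal. A fall in S100A10 protein alone suggests post-transcriptional loss. If its mRNA also falls, I will suspect cross-targeting or transcriptional regulation.
3. I will repeat everything at twenty-two weeks, as knockdown can weaken considerably. Unchanged fat in the pilot will not stop the project, because that response can take months.
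4. If S100A10 drops, I will add an arm silencing only S100A10, aiming for the same depletion. Labs disagree over whether this raises or lowers steatosis, so only our own mice can tell me whether a fat benefit is likely to be inflated or masked. I will reserve animals now.
5. I will not subtract that arm's effect, since the proteins may not act additively. To test attribution, I will restore S100A10 to control levels during S100A11 knockdown and try a second shRNA.
6. I will record tumor number separately from volume.

Unless S100A10 proves intact or is restored, my report will assign outcomes to the treatment, explain these possible biases and state how fat responded in the S100A10-only arm. Equal tumor counts will not show that S100A11 is irrelevant.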